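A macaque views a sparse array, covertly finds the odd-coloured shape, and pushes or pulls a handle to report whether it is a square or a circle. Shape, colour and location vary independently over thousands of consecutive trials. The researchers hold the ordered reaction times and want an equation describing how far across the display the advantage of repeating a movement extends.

A hasty one-trial-back estimate could declare the advantage strictly local while missing transfer from older movements.

Suppose each movement leaves a trace, matching the current one (R_k = +0.5) or opposing it (−0.5). After k trials it retains λ^(k−1) of its strength, and a fraction g(d_k) reaches across the distance between targets. Adding traces gives H = Σ R_k × λ^(k−1) × g(d_k).

Regress reaction time on H plus colour and position history, comparing AIC for constant, same-location-only and exp(−d/σ) weights. Because H assumes unchanging spread, also estimate different-location benefits at lags 1–8 jointly. That checks for delayed transfer, which remains thinly evidenced.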